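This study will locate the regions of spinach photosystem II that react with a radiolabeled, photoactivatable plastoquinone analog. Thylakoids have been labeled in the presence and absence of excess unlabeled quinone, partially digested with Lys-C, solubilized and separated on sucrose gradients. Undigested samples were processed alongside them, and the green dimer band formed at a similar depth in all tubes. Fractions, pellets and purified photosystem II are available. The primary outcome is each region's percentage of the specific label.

**Scope.** All fractions and pellets will be analyzed on gels for protein and radioactivity. Sampling only the green band could miss a strongly labeled fragment released in detergent, because modest mass losses barely change sedimentation. Such release has little direct documentation and will be tested here.

**Identity.** Competable bands at any depth will be assigned by mass spectrometry. Upper fractions may contain both photosystem fragments and other quinone-binding proteins, which competition cannot distinguish.

**Calculation.** A fragment's signal will be the sum over fractions of (counts without competitor − counts with competitor) / proportion loaded. Precursors and products will be grouped by region, and each region's signal will be divided by the photosystem II total.

**Completeness.** That total will be compared with undigested material. Purified complex will also be labeled, digested and electrophoresed directly. Labeled bands found there but not in the dimer band will suggest release, allowing for effects of purification on labeling and cleavage.

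**Reporting.** If label outside the dimer band cannot be assigned, conclusions will cover only label recovered within it.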